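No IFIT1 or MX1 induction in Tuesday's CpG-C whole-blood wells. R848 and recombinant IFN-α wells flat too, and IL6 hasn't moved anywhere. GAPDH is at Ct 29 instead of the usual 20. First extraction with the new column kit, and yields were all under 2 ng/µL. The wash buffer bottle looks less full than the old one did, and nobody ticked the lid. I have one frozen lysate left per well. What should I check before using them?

Check whether ethanol was ever added to the wash buffer. The low level and unticked lid suggest it is still concentrate, which lets RNA wash off the column. GAPDH nine cycles late means roughly 500-fold less template, so the flat genes tell you nothing about the stimulations yet.

Compare the volume with the label, allowing for what you used, and ask whoever opened it. If in doubt, make up a fresh bottle with the stated volume of 96 to 100% ethanol rather than topping up. Check whether the other wash needs ethanol too.

Keep the lysates frozen and test on spare blood, lysed as on Tuesday. Split it between the suspect wash, fresh wash and, if available, the old kit, and include a known good RNA in the reverse transcription and qPCR. If fresh wash restores GAPDH to about Ct 20, go ahead.

If only the old kit works, check that you added any alcohol needed before binding, and that the new columns suit your lysis buffer and blood volume, since whole blood can clog them. Failing that, use the old kit. If the known good RNA also fails, replace the reverse transcription and qPCR reagents.

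When you extract the real lysates, start with one you can best spare, dry-spin before eluting, and keep the flow-throughs until you have confirmed the yield.

Even with good RNA, CpG-C may induce inflammatory genes such as IL6 without IFIT1 or MX1 in short stimulations of ACD-anticoagulated blood. This may not hold in your setup, so if the controls recover and those two stay flat, compare CpG-C in the same donor's blood and PBMCs.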